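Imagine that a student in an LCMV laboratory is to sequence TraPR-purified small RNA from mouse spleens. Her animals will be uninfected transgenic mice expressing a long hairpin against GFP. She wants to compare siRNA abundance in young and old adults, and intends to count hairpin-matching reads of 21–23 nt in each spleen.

**1. When can this kind of count mislead?**

In LCMV infection, reads from segment ends carry a non-templated 5′ G. They peak at 20 nt in spleen, while 21-nt forms in stem-cell TraPR libraries may inflate siRNA totals. That calls for counting with and without them.

**2. Does that concern reach her samples?**

No. Her mice are uninfected, and the hairpin has no viral termini.

**3. How should she proceed?**

She should inspect read lengths as usual, then compare ages using all 21–23-nt hairpin reads per million 18–32-nt reads.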